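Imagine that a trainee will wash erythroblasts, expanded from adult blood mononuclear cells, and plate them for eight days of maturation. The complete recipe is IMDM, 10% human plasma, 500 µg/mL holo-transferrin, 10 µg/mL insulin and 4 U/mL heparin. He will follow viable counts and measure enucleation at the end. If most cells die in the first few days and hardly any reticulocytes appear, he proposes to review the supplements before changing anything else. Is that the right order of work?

When would the basal medium be the first thing to investigate?

It would come first if a fully supplemented culture survived but gave disappointing reticulocyte numbers. Erythroblasts of this origin, matured in dishes, are only about a quarter enucleated after eight days in IMDM, even with 10% plasma. In human plasma-like medium (HPLM), more than half are enucleated and there are more cells. Someone in that position could spend a long time on additives when a matched comparison of bases would serve better.

Which fact decides the trainee's case?

His recipe contains no added erythropoietin (EPO). Erythroblasts depend on this hormone for survival early in maturation, and washing removes what was carried over from expansion. Plasma at 10% supplies very little of it. The HPLM recipe requires EPO too, so exchanging the base would leave the same deficiency in place. Starting with the supplements is correct.

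What should he do, step by step?

1. He should prepare the same medium with 3 U/mL EPO added, leaving the plasma, holo-transferrin, insulin and heparin as they are.
2. He should seed healthy erythroblasts into it, because adding EPO will not revive dead cells. A small parallel well in the original recipe will show whether the omission accounts for the deaths.
3. He should refresh the medium on days 3 and 6, checking viable counts each time.
4. On day 8, he should identify enucleated cells as CD235a-positive and DRAQ5-negative, and confirm them on cytospins.
5. He should count cells, omitting extruded nuclei smaller than 7 µm, and multiply by the enucleated fraction to get the yield.

If survival recovers and about a quarter of the cells enucleate, the culture is behaving as expected for this medium. His decision now is to add EPO and repeat the culture in IMDM.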